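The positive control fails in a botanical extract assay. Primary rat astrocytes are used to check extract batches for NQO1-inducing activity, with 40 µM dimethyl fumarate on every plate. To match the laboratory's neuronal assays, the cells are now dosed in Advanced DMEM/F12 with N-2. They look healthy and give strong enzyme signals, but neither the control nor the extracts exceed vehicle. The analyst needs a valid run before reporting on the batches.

The usual first move is to prepare fresh dimethyl fumarate and add wells. Neither helps if the vehicle cells are already fully induced. In human astrocytes, this medium can raise basal Nrf2 activity without any neurons present, and Keap1-directed activators can be left with roughly no effect. The evidence is thin and does not cover rat cells, so check directly.

Plate astrocytes at the assay density in maintenance medium, the present medium and Neurobasal with B-27. Treat each with vehicle or the same control stock for about 30 hours, and measure NQO1 within the linear range. Divide each vehicle activity by the maintenance vehicle activity to obtain the baseline shift. Divide treated activity by its own vehicle to obtain induction.

A large shift with induction near 1 suggests saturation. Confirm that Nrf2 siRNA removes the shift while control siRNA does not. Failure in every medium points back to the stock, cells or assay.

For saturation, change the base before removing N-2, starting with Neurobasal/B-27. Accept a medium when its shift is near 1 and the control works, then reassay the batches.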